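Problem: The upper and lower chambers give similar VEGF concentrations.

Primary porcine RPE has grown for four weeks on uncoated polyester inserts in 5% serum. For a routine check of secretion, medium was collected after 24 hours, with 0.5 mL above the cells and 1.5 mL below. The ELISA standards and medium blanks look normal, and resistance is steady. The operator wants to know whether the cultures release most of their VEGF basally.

Convert the concentrations to amounts and read the basal:apical VEGF ratio as usual. Subtract the medium blank, then calculate (basal concentration × 1.5 mL) ÷ (apical concentration × 0.5 mL) for each insert. A value above one means that more VEGF accumulated basally. With these volumes, equal concentrations mean three times as much VEGF below the cells as above them, so your readings indicate the expected basal bias.

This ratio can mislead when a collection of only a few hours is used to rank polarity across coatings. Well-polarized cells on coated membranes can then appear flat or reversed, and the ranking should come from the basolateral:apical distribution of a membrane protein such as bestrophin-1. Here, every membrane is uncoated, so there is no coating effect to allow for. The collection also lasted a full day, and secretion is the property being checked.

There is no need to section these cultures. Confirm that the recovered volumes match those loaded, summarize the ratios by donor, and report them with the collection time.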